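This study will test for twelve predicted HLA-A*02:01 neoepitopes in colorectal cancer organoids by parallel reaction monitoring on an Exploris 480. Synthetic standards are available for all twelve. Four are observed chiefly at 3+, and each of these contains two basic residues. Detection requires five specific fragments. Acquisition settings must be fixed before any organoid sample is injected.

Precursors whose charge exceeds their combined Arg, Lys and His count, including these four, will provisionally receive NCE 16. Their surplus proton is thought to ease cleavage, so optima can lie near half the default of 30, roughly ten units below the 2+ form. The five-fragment requirement will not raise this estimate into the twenties, because several specific fragments can already be abundant in the mid-teens. Since the shift varies, each precursor will be swept from NCE 4 to 42, and its final setting will maximize the absolute intensity of its fifth-ranked fragment.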